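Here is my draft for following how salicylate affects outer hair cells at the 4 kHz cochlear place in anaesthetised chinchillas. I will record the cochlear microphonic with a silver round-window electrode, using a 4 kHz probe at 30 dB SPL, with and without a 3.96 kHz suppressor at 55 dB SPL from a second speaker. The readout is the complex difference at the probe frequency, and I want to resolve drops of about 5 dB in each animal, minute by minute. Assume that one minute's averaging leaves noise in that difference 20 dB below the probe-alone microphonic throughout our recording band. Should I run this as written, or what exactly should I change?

Our electrode records a vector sum of hair cell currents, weighted heavily towards the base. Subtraction isolates the part the suppressor changes, but our noise is specified against the whole microphonic, so we need to know how large that part will be. If it is 15 dB below the whole, we start only 5 dB above noise, and a 5 dB drop puts us on the floor.

With the tones nearly equal in frequency, we suppress around the probe's own travelling-wave peak. The cells there respond strongly, but phase rotates quickly with position, so their currents largely cancel at the round window. We could therefore have vigorous local activity and a tiny difference. Some of what survives may also reflect an emission travelling back and driving basal cells. Longer averaging would cost us our time resolution, and a much louder suppressor would recruit more basal cells.

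We can reduce the cancellation by leaving the suppressor at 4 kHz, where it selects the place, and lowering the probe by about an octave. The probe's wave then crosses that region with little phase rotation, so the suppressed currents should add. Salicylate should still register, because a moderate suppressor relies on local amplification to saturate those cells, although the drop will not translate decibel for decibel into lost gain.

Going much lower would invite more phase-locked neural contamination, and an exact octave would place a probe harmonic on the suppressor, so 2.1 kHz is a sensible compromise. Our separate speakers already limit instrumental intermodulation.

We should move the probe to 2.1 kHz at 30 dB SPL and use a 4 kHz suppressor at 55 dB SPL. I am moderately confident this improves on the draft, which risks a difference too small to follow. Before dosing each animal, we should require a stable baseline difference about 15 dB above noise.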